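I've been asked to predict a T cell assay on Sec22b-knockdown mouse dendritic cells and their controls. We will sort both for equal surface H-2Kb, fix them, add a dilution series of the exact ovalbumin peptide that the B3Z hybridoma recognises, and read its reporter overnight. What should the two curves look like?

Depleting a trafficking protein makes me pause, because several pathways can fail together while only one is blamed. With Sec22b, the IRAP/syntaxin 6 storage endosomes can disappear behind normal organelle stains. IRAP loss accelerates phagosome maturation and weakens cross-presentation, so it could masquerade as failed delivery from the endoplasmic reticulum.

For that to happen, though, antigen must pass through a living cell and be processed. My cells will be fixed before they meet it, and the peptide needs no trimming. It simply binds class I molecules on the surface, whose abundance we have matched.

I therefore expect roughly overlapping curves. I'll run the ordinary titration with a no-peptide well, subtract background, and compare the doses giving half-maximal responses.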